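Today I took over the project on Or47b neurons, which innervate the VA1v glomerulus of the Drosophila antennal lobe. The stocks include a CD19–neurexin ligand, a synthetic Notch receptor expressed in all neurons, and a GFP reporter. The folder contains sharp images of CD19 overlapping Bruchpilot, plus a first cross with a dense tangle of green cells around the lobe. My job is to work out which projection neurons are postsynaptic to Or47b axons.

What would a wrong answer look like? It would be a green uniglomerular projection neuron with its dendrites outside VA1v. Neurexin ligands produce such cells even with good Bruchpilot overlap, probably by signaling where axons simply pass dendrites. The pictures therefore do not validate this stock, and the tangle would hide its errors.

I will confine the receptor to projection neurons covering many glomeruli and make sure the GFP is membrane-bound. I will cross in the neurexin ligand and, separately, synaptobrevin and syndecan ligands, which I expect to be cleaner. The receptor should carry the neuroligin intracellular domain. For each lobe I will count mismatched uniglomerular cells, keeping multiglomerular cells in another column. Anything above flies lacking the Or47b driver eliminates that ligand. Labs do not all agree about these fusions, so my favorites get checked too.

Then I will compare VA1v counts with known numbers and stain for receptor if cells are missing. If I add a second ligand copy, I must recount mismatches. Novel partners stay provisional pending electron microscopy or paired recordings.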